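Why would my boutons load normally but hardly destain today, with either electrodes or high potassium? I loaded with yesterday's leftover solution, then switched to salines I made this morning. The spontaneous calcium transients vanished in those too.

My best bet is that this morning's salines lack calcium. Loading worked in yesterday's solution, while both kinds of evoked release and the spontaneous transients failed in today's, which points to a shared ingredient.

Put the same coverslip into yesterday's dye-free saline, if you have any, and stimulate. Otherwise, add 2 mM calcium chloride from a trusted stock to today's. If the transients and destaining return, remake both salines, including the high potassium.

If added calcium doesn't help, suspect excess magnesium from a swapped stock or dilution error, or stray EGTA or cadmium. Remake everything from fresh stocks with 2 mM calcium and 1 to 2 mM magnesium, checking that the pH is about 7.4 and the osmolarity matches yesterday's. Test on a fresh coverslip before restarting the experiment.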